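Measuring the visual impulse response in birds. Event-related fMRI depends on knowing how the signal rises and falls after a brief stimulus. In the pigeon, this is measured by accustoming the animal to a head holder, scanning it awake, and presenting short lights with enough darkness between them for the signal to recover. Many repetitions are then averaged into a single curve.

The averaging assumes that the animal sees each light. A habituated pigeon with nothing to do, however, tends to fall asleep. Keeping those trials should weaken the curve, while excluding them can leave little to average.

The remedy is to make every stimulus matter. Under an approved protocol, the bird goes without water overnight and regains it after scanning. During each 2 s light, roughly 0.2 ml appears at its beak for 1 s, followed by 28 s of darkness. No task is imposed.

Investigators often avoid rewards for fear of motion and unwanted activation. Yet a skull secured by an implanted pedestal typically moves less than a tenth of a millimeter as the jaw works. The additional activation is best managed by recording jaw movements and confining analysis to the entopallium, a primary visual region. There, expect a peak of around 1% at about 5 s.

This curve belongs to light and water jointly, and no regression can divide it between them. Nor has the advantage over passive viewing been quantified. Light-only and water-only trials, with eye monitoring, allow each contribution to be examined.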